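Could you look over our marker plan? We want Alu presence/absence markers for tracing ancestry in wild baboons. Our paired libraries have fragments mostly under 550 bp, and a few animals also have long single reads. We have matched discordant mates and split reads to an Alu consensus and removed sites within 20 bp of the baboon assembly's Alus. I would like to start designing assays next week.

Make two changes first, or some assays will target nonexistent insertions.

1. Reject all sites within 200 bp of 7SLRNA annotations. Baboon 7SL sequences resemble Alu, yet an Alu-only track omits them.
2. For sites supported just by mates, widen the Alu margin to your fragment length, about 550 bp. Normal fragments reaching existing Alus produce spurious sites that far out. Long split reads with unique anchors are unaffected, so exempt those sites.

Treat both widths as provisional, and enlarge them if candidates still cluster at the edges.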